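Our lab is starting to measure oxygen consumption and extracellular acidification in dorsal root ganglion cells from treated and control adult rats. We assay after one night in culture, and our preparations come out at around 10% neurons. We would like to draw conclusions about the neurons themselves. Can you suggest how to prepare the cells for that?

Try them unpurified. The neurons are so big that they can dominate both readouts, acidification included, and purification risks losing the biggest. Support for this is limited, so verify it. Soon after seeding on uncoated plastic, wash companion wells repeatedly to dislodge the weakly attached neurons. Assay them beside mixed wells the next day, and stain to confirm that plenty of other cells stayed. Their share is the background-corrected washed-to-mixed rate ratio multiplied by the mixed-to-washed ratio of non-neuronal counts. Enrich only if either readout's share could plausibly explain your effect.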